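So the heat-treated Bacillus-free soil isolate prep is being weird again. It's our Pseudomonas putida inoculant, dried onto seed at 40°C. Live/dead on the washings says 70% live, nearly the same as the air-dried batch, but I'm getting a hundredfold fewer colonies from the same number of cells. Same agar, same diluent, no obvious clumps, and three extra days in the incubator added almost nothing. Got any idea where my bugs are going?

Most likely they're still in your washings, but too injured to form colonies, or dead with intact membranes. Live/dead only reports membrane integrity, and drying at 40°C can cause oxidative and protein damage that it misses. Extra incubation won't help if plating finishes them off.

Try gentler recovery first, with the air-dried batch alongside. Plate the same washings on your usual agar and on R2A with 0.1% extra sodium pyruvate to remove peroxide, without selective agents, at 25 to 28°C. Rehydration shock is the next suspect, so also hold some seed in a humid box for an hour or two before washing in room-temperature buffer. A much bigger gain in the heated batch means recoverable injury.

If neither helps, run a most-probable-number series in tenth-strength tryptic soy broth for a week. Diluting before recovery stops a few survivors multiplying and passing for resuscitation. Counts well above the plates mean cells that only recover in liquid; matching counts mean I'd treat the rest as lost.

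For the next batch, use stationary-phase cells, add about 10% trehalose or skim milk, and dry at 25 to 30°C. Judge it by CFU per seed, and sow a few to check root colonisation before crediting the stain's missing cells.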